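An iron assay is meant to tell chemists how much magnetic nanoparticle a fluid contains. Warm citric acid, however, can etch particles into dissolved iron and tiny fragments. These still register as iron but barely heat in an alternating field, so particle mass comes out high and heating per gram low.

Physiologists likewise overestimate leakage between gut cells if they attribute all phosphate absorption to it. Carriers move phosphate too, and even when saturated they can rival diffusion. In both cases, one contributor is credited with the output of two.

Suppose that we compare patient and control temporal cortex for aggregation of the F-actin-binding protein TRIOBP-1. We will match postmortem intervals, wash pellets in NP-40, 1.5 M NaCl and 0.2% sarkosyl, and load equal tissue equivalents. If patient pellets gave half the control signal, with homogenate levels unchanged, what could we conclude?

This plan equates insolubility with aggregation for a protein whose normal partner is itself insoluble, so two populations can feed one band. The pellet is our total iron, aggregates are the intact particles, and actin-bound protein is probably the remainder. We would overcount aggregates and might wrongly call patients protected.

Such a pellet may largely represent functional TRIOBP-1 and can halve where aggregates are more prevalent, although evidence for this reversal is limited. Gut routes can be separated by reversing the gradient, but these pools need separating physically.

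1. Report possible loss of cytoskeleton-bound protein, with aggregation unresolved and possibly increased.
2. Extract fresh homogenate cold in 0.5% Triton, followed by 1.6 M sucrose, 1 M NaCl with DNase for 16 hours, and two 0.5% sarkosyl washes. After lysis, spin at 130,000 × g.
3. Verify that actin is undetectable and a known aggregate remains.
4. Dissolve these pellets in 8 M urea with 1% SDS, and judge aggregation from their blots.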